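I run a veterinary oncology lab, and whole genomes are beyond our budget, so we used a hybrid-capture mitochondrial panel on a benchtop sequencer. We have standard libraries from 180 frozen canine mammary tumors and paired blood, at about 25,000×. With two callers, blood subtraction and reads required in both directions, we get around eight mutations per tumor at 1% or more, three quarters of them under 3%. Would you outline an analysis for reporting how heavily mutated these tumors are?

Hold off on reporting eight. That many calls clustered near the cutoff could be a severalfold overcount. Your panel reads bulk DNA without error correction, just as ordinary genome sequencing does, so extra depth measures systematic errors more precisely without removing them. Such errors can occur in both read directions, convince both callers, and land just over 1% in a tumor but just under it in blood.

Work from a 5% threshold, and make the lower calls earn their place.

1. Assemble a trusted set. Require both callers, more than 5% in the tumor, less than 1% in blood, and two or more supporting reads on each strand. Mask error-prone repeats in the dog reference. The usual human exclusions, 513–525 and 3105–3109, do not transfer by coordinate.

2. Chart that set by substitution, strand and flanking bases, keeping the control region separate. Human tumors show mainly heavy-strand C>T and light-strand T>C, but use your own trusted set as the canine standard.

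3. Draw the same chart for calls at 3–5%, 2–3% and 1–2%. This is the deciding step. Look for strand bias that erodes and transversions that climb toward the cutoff. Pay particular attention to T>G, which a C>A damage check would miss.

4. Estimate each bin's minimum artifact share as roughly (p − r)/(1 − r), where p is the suspect substitution's fraction in the bin and r is its fraction in the trusted set. This presumes that the true spectrum does not change with heteroplasmy.

5. Lower the threshold only if every bin you would add resembles the trusted set. Compare your burden and recurring sites with independent canine data, if available.

Publish the count above that threshold, and call abnormal lower bins unresolved without extrapolating from them. Support for 5% is limited and comes from human genomes, so your charts may reveal a different artifact or justify 1%. If the faint variants matter to you, retest a subset in new, error-corrected libraries.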